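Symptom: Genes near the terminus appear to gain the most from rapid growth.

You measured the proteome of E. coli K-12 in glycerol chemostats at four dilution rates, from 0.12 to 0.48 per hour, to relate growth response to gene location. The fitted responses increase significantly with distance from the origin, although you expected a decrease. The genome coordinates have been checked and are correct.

One experiment's errors and growth conditions can flip individual slopes and even a significant genome-wide trend. Before proposing a mechanism, assemble every steady-state, wild-type dataset with a growth range of twofold or more. Regress log copy fraction on growth rate dataset by dataset, then merge each gene's slopes k as Σ(k/SE²)/Σ(1/SE²), where SE is the standard error. Retest position using these values. Recompute from about 100 random draws of conditions at several sizes. A correlation that is still growing when all conditions are included is probably understated.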